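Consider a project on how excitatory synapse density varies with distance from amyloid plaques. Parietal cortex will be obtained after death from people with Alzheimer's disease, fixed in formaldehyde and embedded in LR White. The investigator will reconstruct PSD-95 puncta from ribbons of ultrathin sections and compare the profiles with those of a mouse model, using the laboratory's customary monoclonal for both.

An antibody's record in mice does not establish its performance in autopsy tissue. The PSD-95 clone K28/43 labels mouse and surgical human cortex, yet produces only very sparse, nonspecific labeling in autopsy cortex prepared the same way. The cause remains unknown. Taken at face value, such images would imply devastation at every distance from a plaque.

The investigator therefore first stains donor tissue beside dependable mouse tissue, applying the customary clone, an independent PSD-95 antibody and a synapsin antibody to serial 70 nm sections. True puncta lie against synapsin and generally span two or more sections. Nuclear labeling and lipofuscin are discounted.

Agreement between the PSD-95 antibodies in both tissues justifies keeping the clone. Failure of both directs attention to preservation and processing. Failure of the customary clone alone calls for screening others from the same immunization on the donor tissue itself.

Among the siblings of K28/43, clones K28/37, K28/74 and K28/77 label both autopsy and mouse cortex. A laboratory replacing it should confirm one of these and use it for both species.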